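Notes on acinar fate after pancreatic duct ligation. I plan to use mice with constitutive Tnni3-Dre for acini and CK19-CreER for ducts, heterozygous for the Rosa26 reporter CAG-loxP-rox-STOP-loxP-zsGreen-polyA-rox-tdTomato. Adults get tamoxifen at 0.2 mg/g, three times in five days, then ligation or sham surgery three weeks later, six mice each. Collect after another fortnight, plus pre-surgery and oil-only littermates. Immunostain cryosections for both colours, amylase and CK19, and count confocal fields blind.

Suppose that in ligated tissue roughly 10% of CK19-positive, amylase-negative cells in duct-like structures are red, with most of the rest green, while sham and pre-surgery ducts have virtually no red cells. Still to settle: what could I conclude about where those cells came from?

The reporter's sites are interleaved. Cre removes the STOP and the first rox site, giving green and leaving Dre no pair to act on. Dre removes the STOP, the second loxP site and zsGreen, giving red and leaving Cre no pair.

Could a cell that meets both enzymes show both colours? That would need two reporter copies, and these mice carry one, so the first recombination fixes the colour. Even binucleate acinar cells will have met Dre long before tamoxifen. A red acinar cell that later expresses CK19 stays red, and a green duct cell stays green even if injury activates Dre.

Ducts are virtually free of red before surgery and after sham, and are largely locked green. I could therefore conclude that roughly a tenth of the duct-like cells in ligated tissue came from acinar cells that lost amylase and gained CK19, while most of the rest came from pre-existing ducts. This is ligation-induced acinar-to-ductal metaplasia, and I'll report the red fraction per mouse.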